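Tell the forensic program MaSTR that a three-person DNA mixture came from four people, and one of its scores can favour including someone who contributed nothing. That score probably lets a person match different contributors at different genetic markers, so the spare contributor offers more chances of a fit.

Materials scientists meet a related problem when they infer viscosity from how quickly a step in a polymer film flattens. On a nonstick coating, the film also slides. An equation that forbids sliding can still fit beautifully, by making the viscosity severalfold too low. Each calculation accepts a false premise and adjusts its answer to suit.

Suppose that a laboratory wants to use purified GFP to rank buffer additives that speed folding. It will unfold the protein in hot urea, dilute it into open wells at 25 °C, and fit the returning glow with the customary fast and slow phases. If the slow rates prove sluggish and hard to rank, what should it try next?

Before buying more additives, it should question the premise of exactly two phases. A fit cannot dispute the count it is given, so any mistake surfaces in the rates. The forensic model had a component too many, but this one, like the film equation, may have one too few. Some purified GFP apparently has an unfinished chromophore, the part that emits light, and completes it after refolding. That late glow should drag down the slow rate and could obscure a useful additive.

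This maturation phase typically makes up 10–20% of recovery, at about 0.02 min⁻¹, with no deliberate chemical reduction needed. The laboratory should record for over three hours and fit a third phase with its rate free. It should also unfold a sample with 5 mM dithionite, which reduces the chromophore, and time its reoxidation in each dithionite-free test buffer. Where the rates match, it should exclude the third phase from the folding fractions and rank additives on the other two.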